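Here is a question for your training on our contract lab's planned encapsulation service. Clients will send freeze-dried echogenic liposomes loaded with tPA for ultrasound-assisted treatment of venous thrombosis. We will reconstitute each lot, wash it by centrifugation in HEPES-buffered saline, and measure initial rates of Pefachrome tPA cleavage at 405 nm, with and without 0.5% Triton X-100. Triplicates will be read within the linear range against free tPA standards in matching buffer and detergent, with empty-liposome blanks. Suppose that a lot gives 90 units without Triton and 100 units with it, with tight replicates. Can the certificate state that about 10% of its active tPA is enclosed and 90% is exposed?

The subtraction gives ten units that appear only with detergent. To call those enclosed and the other ninety exposed, I need the untreated liposomes to keep substrate away from all the internal enzyme throughout the read.

Several ordinary problems are already covered. Matched standards account for Triton's effect on free tPA, empty liposomes account for scattering and background hydrolysis, and initial rates in the linear range exclude substrate exhaustion. Tight replicates make the small difference more credible. Washing should remove most free enzyme, although tPA can remain bound to the outer surface, so a largely exposed preparation is possible.

What I cannot establish is the barrier. Pefachrome tPA is a peptide substrate of several hundred daltons, about a hundredth the mass of the enzyme. Its charge would slow passage through a well-sealed bilayer, but these liposomes have been freeze-dried and rehydrated, and as I recall, their echogenicity depends partly on drying-induced defects that trap air. They may reseal, but nothing here shows that they do. A vesicle could retain tPA through the wash while admitting substrate, and its enclosed enzyme would then be counted as exposed, though some labs find this effect and others do not.

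A lot with mostly surface-bound tPA and a lot with mostly enclosed tPA behind leaky membranes could therefore both give 90 and 100. Neither the standards nor the blanks distinguish them, and rapid substrate entry would still give linear traces. I need a probe of protein size, such as PAI-1, which should inhibit exposed tPA while sparing enzyme behind small defects.

I would not certify the 10% and 90% split, because it risks substantially understating encapsulation. I would report that 90% of the detergent-treated activity is measurable without detergent, and withhold any statement of location until a PAI-1 protection assay, with complete inhibition shown in lysed liposomes, supports it.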